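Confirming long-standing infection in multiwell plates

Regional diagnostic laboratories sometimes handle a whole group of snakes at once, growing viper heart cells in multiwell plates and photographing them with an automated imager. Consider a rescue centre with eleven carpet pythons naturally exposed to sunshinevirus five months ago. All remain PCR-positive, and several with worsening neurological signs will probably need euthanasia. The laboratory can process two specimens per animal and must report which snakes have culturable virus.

Most people would load the wells with brain, since it explains the signs, and avoid swabs as too dirty. Both choices reduce recovery, whatever vessel or imager is used. In long-standing infection the brain has the most consistent lesions but is a poor source of live virus, as is lung. Immune-mediated damage may contribute, although this is untested. Shedding lasts for months and can be sampled repeatedly, which lets you choose the richest specimen.

1. Take a combined oral-cloacal swab into buffered saline every week from each living snake, and freeze a portion. If euthanasia is close, swab several times and retrieve any older samples.
2. Measure the loads by qPCR and assign each animal's highest to its first well. Consider every date, since loads fluctuate and tend to be lower late in infection. There is no established cutoff.
3. Vortex the fluid, clarify it and pass it through a 0.45 µm filter. Antibacterial and antifungal agents in the medium control the remaining contamination.
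4. At any necropsy, pool liver and kidney, homogenise and clarify them, and inoculate the second well.
5. Fix brain and lung for histology. Freeze spare tissue and swab fluid.
6. Passage about weekly, with samples from uninfected snakes as controls. Search the images for syncytia and confirm by qPCR of the supernatant.
7. If both wells stay negative, try another strong swab. Failure to grow virus from tissue does not clear the animal.

Among snakes housed together, occasional weak swab positives with negative blood PCR may come from a cage-mate. Established infection makes both persistently positive, although blood can lag by weeks.

This advice rests on few animals, and some of the swab's advantage comes from selection, so a single terminal swab may do less well. Track your own recovery by specimen type. The ranking may differ for acute disease, other hosts or other cells, and it does not rank tissues for PCR diagnosis.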